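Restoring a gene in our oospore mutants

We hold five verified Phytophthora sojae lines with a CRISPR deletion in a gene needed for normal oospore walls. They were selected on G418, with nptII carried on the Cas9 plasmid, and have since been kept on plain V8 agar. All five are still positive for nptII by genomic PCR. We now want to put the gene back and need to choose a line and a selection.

Use G418 again, in a line whose nptII is completely silent. The positive PCR need not force a marker change, because fresh nptII still confers resistance beside a silent copy.

1. Plate each line on 50 μg/ml G418 beside wild type and a resistant line. Reject even weak growers, since partial silencing produces many false positives.
2. Require undetectable nptII transcript by RT-PCR. Include actin and the resistant line so that a failed reaction cannot pass for silence.
3. Regenerate protoplasts without plasmid. Require good recovery without drug and no colonies on G418. Evidence for reuse is limited, so every recipient needs this test. If it fails, change lines or subculture further.
4. Transform with the complementing construct and fresh nptII plasmid, selecting at 50 μg/ml. Put synonymous changes in the old guide sites, because Cas9 and guide may persist.
5. If the no-plasmid control stays clean, purify colonies through single zoospores and genotype them, since only some are correct.
6. Compare the restored transcript with wild type during oospore formation, because correct insertions can be silent.

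If background persists, or nptII itself replaced the gene, use oxathiapiprolin selection.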